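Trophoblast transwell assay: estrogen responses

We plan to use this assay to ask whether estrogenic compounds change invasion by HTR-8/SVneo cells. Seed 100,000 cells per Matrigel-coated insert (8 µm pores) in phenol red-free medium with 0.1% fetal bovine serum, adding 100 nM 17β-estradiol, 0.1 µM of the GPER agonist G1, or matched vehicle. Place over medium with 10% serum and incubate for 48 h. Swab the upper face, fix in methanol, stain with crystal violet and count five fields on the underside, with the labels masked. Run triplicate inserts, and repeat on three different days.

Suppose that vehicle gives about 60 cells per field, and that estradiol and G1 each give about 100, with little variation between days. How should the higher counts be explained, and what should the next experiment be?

A count beneath the membrane reflects both how many cells crossed and how often they divided, so faster proliferation deserves consideration. The 0.1% serum offers only partial protection, because serum diffuses upward over 48 h and cells that have crossed sit in the richer medium. However, going from 60 to 100 cells per field requires about 0.7 extra doublings. With a rough doubling time of 24 to 30 h, untreated cells would manage at most 1.6 to 2 doublings, and probably fewer after seeding in low serum. Treatment would therefore have to accelerate division by roughly 40% or more throughout the assay. That is a lot to ask of an immortalized line already receiving serum mitogens. A 10 to 20% gain in cell number is conceivable, but would leave most of the 67% increase unexplained.

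The other question is which receptor is responsible. Matching responses to estradiol and G1 point toward GPER, but 100 nM estradiol also saturates any classical estrogen receptors present, so the two compounds could reach the same endpoint by different routes. G1 can disturb microtubules independently of GPER, but mainly at micromolar concentrations, and that would tend to lower counts. This leaves the increase credible, although its receptor dependence is untested.

The higher counts are best explained as a roughly 1.7-fold increase in invasion, probably mediated by GPER. The next experiment should repeat vehicle, estradiol and G1 with GPER siRNA or control siRNA, confirming the knockdown and ideally adding an antagonist such as G36 as an independent test. Loss of both responses would support a shared GPER pathway, whereas a surviving estradiol response would implicate another receptor. A parallel 48 h cell count in matching media would measure any small contribution from growth, and uncoated inserts would show how much of the effect reflects general motility.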